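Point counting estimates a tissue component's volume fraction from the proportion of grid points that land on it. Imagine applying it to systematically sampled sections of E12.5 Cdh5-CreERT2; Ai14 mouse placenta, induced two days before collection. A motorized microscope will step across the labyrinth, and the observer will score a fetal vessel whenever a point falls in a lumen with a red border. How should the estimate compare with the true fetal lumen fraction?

The estimate will be too high. In these placentas, tdTomato is present in most fetal endothelium, but also in sinusoidal trophoblast giant cells and the first layer of syncytiotrophoblast. Those cells border the maternal circulation, so points landing in maternal blood satisfy the scoring rule. Sampling more fields only makes the wrong value more precise.

The rule needs an independent marker of cell identity. Prepare sections with antibodies to Endomucin (rat, 1:100) and MCT1 (1:200), and view both alongside tdTomato. Treat Cre-negative placentas from induced dams identically, to show how much fluorescence comes from background or leak. A border with Cre-dependent tdTomato and MCT1, but without Endomucin, is labeled trophoblast. MCT4 cannot serve as the only trophoblast marker, because the second syncytial layer, which it identifies, does not carry the label.

Score a point as fetal lumen only when Endomucin lines the space around it. Sum these points over all fields, divide by the total points on the labyrinth, and report that ratio as the fetal lumen fraction.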